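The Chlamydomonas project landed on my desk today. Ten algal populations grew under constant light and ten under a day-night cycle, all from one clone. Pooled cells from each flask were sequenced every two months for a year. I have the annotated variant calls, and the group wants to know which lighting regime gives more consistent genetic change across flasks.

I should score overlap twice, once using all mutations and once using only those found in the same flask on at least two dates. With J = shared genes / genes in either flask, each private one-off gene pulls the score down. If constant light simply yields more brief variants, I could mistake that for less repeatable lasting change. Neither a frequency floor nor subtracting random overlap would protect me.

First I'll drop ancestral, synonymous and rare calls. Then I'll count dates per mutation, before assigning genes, so separate blips cannot pass as one lasting change. I won't demand fixation.

For both versions I need the gap between regimes in mean within-regime J, tested by shuffling flask labels. I'll also tally transient-only genes against lighting, coverage and batch. A gap that collapses, with more such genes in the lower-scoring regime, points to transients. One that holds needs further explanation.

Abundant newcomers at month twelve deserve a rerun with them restored. Both versions go in my report, with claims about lasting change tied to the persistent one.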